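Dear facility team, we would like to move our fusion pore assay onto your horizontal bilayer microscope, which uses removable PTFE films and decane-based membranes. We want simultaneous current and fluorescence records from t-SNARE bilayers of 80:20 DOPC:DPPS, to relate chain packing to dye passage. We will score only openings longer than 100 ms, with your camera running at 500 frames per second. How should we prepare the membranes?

Thanks for the request. Camera speed is most people's concern, but your shortest event will span fifty frames.

We would look instead at how the essential component gets to the hole. If it is applied in a liquid that cannot dissolve it, some stays behind as solid, and the remainder may still produce a convincing sample.

That applies to DPPS in our decane, and turning the membrane horizontal won't change it. Painting would give either no bilayer or one with less DPPS than intended, so you might wrongly decide that packing has little influence on dye passage. Please don't send DOPS as a replacement, because its kinked chains eliminate that packing.

Send an aqueous suspension containing 18.9 mg DOPC and 4.5 mg DPPS per mL, plus t-SNARE liposomes at about 400 µM lipid and 400 nM protein. We will mix 5 µL of the first with 1 µL of the second and vacuum-dry it over the aperture for 60 minutes. After wetting one side with buffer, we will push a little through the lipid plug, fill the other side, and close the hole with a brush carrying only decane.

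This procedure comes from cups, so unplugging our films needs a trial. We will also run a synaptotagmin-1 check, in which 0.5 mM free calcium should stabilise pores in identically made DOPS membranes but not in DPPS.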